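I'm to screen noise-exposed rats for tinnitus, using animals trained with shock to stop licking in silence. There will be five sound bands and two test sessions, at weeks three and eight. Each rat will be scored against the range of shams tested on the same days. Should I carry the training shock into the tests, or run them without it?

Dropping a penalty makes me think of extinction, since learned restraint fades as an animal discovers that responding costs nothing. Over weeks of daily tinnitus testing, the same mild, capped shock has to stay, or even shams pass the baseline cutoff.

To mislead me, though, that drift needs either a yardstick fixed before it began or enough repetition to blur the groups. I have neither. My shams will have had the same unpunished experience, and two widely spaced sessions are within what shock-free testing tolerates.

I'll take the second option and spare the rats the extra shocks. I'll count licks per silent trial for each preceding band and compare them with that day's sham range, expecting a somewhat narrower separation at week eight.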